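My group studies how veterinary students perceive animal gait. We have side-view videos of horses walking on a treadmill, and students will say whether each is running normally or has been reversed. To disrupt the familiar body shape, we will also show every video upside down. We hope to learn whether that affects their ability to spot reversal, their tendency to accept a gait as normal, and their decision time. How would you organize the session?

Show upright horses in one block and inverted horses in another, separated by a rest, and start half the students with each. An upside-down horse looks abnormal whichever way it moves. If you shuffle the orientations together, that impression may leak into the answer, and repeated switching may add time, producing differences you would mistake for gait perception.

Use identical footage in both blocks, with half the trials reversed in random order. Enable the keys when each video ends.

Score each student separately for each orientation. If H is the proportion of normal videos accepted as normal and F is the proportion of reversed videos accepted, sensitivity is d′ = z(H) − z(F) and bias is c = −[z(H) + z(F)]/2, where z is the inverse cumulative normal. Compare these and log decision times between orientations, test each c against zero, and check whether block order changes the effects.

This advice rests on limited evidence from talking faces and is untested with horses. To check it, randomize students to equally long shuffled or blocked sessions and test whether the orientation effects differ.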